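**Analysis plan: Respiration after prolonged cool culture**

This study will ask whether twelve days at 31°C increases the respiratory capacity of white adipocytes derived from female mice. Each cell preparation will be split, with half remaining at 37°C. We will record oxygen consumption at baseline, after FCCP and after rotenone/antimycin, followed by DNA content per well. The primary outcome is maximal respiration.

The natural first choice would be to compare all wells at 37°C. That preserves the basal increase but can abolish a difference in maxima detectable at 31°C. We will therefore assay both cultures at both temperatures. Maximal respiration will equal the FCCP peak minus the inhibitor-resistant rate, divided by DNA. We will estimate the culture effect within each assay temperature and test the interaction, since prior evidence for masking is limited. Similar maxima at 37°C alone will not be interpreted as unaltered capacity or as evidence that adaptation consumed reserve.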